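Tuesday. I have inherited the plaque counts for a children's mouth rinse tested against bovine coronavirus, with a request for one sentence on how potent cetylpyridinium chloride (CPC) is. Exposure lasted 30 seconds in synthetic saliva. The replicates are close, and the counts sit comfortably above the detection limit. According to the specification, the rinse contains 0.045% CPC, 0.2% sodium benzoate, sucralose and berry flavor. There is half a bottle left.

I doubt the other ingredients kill anything, but could they subtract activity? Benzoate can weaken CPC, and here it is in roughly tenfold molar excess. Close replicates would never show that, since every tube had the same mixture.

I need 0.045% CPC alone, the same with 0.2% sodium benzoate, and the leftover rinse, tested together at matched pH, soil and timing. The first gives CPC's potency, and the second shows whether benzoate explains any shortfall. Today's sentence will say that these counts describe the rinse and probably underestimate CPC, by an amount I still have to measure.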